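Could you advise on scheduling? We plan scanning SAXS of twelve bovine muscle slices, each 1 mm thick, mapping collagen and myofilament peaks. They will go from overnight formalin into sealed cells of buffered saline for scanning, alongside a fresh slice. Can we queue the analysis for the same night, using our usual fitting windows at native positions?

Applying native values to treated tissue is the part to think about, because processing can shrink or rearrange what you measure. Amyloid plaques in some mouse brains, for instance, look diffuse or solid depending on the fixative, possibly because weak fixation lets later treatments disturb them.

Your windows would fail if a treatment moved or removed the peaks. Embedding in Technovit 9100 can do both, for unknown reasons: tough collagen loses its peaks, while the delicate muscle lattice keeps its pair at about 1.4 times native q.

Your slices, however, meet no resin or dehydrating solvent. Formalin and buffered saline leave both sets of peaks near native. Keep the muscle windows around 0.17 and 0.30 nm⁻¹ and the collagen period near 64–67 nm, and queue the analysis that night.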